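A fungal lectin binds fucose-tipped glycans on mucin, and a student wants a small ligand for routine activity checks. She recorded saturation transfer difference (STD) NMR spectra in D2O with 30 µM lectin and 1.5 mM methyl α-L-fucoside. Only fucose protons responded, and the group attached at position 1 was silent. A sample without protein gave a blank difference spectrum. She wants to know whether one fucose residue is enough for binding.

Saturation passes to nonexchangeable ligand protons within about 5 Å of protein protons. A sugar held through its hydroxyls, with nearby protons lost in overlap, can therefore be essential yet appear silent. It follows that terminal signals from an oligosaccharide call for testing the terminal sugar's methyl glycoside and a linkage isomer.

Here, the ligand was already a monosaccharide glycoside, so no neighbouring sugar could have supplied hidden contacts. The ordinary reading holds. She can report that fucose suffices for detectable binding at 1.5 mM and use this ligand for her checks.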